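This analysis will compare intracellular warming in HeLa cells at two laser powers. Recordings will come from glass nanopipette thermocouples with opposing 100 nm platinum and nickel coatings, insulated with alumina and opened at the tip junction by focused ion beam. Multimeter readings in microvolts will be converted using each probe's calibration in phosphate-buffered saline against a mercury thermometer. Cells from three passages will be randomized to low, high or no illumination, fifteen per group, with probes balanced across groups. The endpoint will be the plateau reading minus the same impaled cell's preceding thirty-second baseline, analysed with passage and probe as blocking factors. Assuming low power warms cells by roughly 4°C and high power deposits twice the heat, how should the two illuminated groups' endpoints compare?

The high-power endpoint should be about twice the low-power endpoint, corresponding to roughly 8°C and 4°C of warming, with unilluminated cells near zero.

At the plateau, heat leaves by conduction as fast as it is deposited. The thermal properties of cells and medium barely change over a few degrees, so doubling the input doubles the temperature rise. Thermocouple voltage is also effectively linear over this range. Thin films can differ in sensitivity from bulk metals and from one another, but each probe's calibration accounts for that. The saline calibration carries over to cytoplasm because the thermoelectric voltage arises in the metals.

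Subtracting each cell's baseline removes steady offsets, and the unilluminated group will show any drift from continued impalement. Any light absorbed by the metal tip would add to the absolute readings, while heat conducted along the probe would reduce them. Both effects scale with power, however, so neither changes the expected ratio when beam and probe positions are consistent.

The analysis will estimate the three group means with passage and probe as blocks, and report the high-minus-low difference, expected to be about 4°C, with its 95% confidence interval. Proportionality will be assessed after subtracting the unilluminated mean from both illuminated means. A ratio close to two will be read as warming proportional to laser power.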